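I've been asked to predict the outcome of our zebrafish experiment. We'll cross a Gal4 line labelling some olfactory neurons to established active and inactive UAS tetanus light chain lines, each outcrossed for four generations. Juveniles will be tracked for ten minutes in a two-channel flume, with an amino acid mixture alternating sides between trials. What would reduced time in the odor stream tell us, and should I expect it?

Side bias is the usual objection to a flume, but alternating the odor takes care of it. What bothers me is that one effector line appears only in the treated group. Whenever the carrier of a treatment is never tested untriggered, its own shortcomings are indistinguishable from the treatment's action.

So I could see less attraction for two reasons: the labelled neurons matter, or fish from the active line respond poorly anyway. The second would inflate the neurons' apparent importance, and normal swimming wouldn't exclude it.

Drosophila larvae give me cause to ask. Their active UAS-TNT strain can apparently depress odor attraction with no driver, after backcrossing, at a concentration that is saturating for wild type. It may be leak or insertion, and inactive TNT doesn't cover it. Whether our fish do likewise has to be measured, so I can't predict a size.

I'll request Gal4-negative carriers from both crosses. Those two groups and the Gal4 fish with inactive light chain will go through a concentration series first. We'll lock in the lowest concentration that attracts all three reliably and about equally, then test the four groups together. Reduced time in the odor will implicate the neurons only if the silenced fish differ from both the driven inactive group and their own Gal4-negative carrier siblings.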